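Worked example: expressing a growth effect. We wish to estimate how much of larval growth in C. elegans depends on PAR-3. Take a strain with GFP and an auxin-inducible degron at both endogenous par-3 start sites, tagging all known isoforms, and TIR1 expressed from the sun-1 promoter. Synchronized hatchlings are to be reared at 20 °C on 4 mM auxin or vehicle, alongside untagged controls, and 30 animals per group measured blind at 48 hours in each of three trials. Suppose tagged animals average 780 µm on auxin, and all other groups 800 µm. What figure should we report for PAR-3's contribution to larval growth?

The arithmetic gives (800 − 780)/800, or a 2.5% reduction in length at 48 hours. Whether that measures PAR-3's contribution depends on which PAR-3 was removed.

The protein is made from the tagged locus in the germline and in somatic tissues, including the epidermis and intestine. Auxin can reach all of these, but it only causes degradation in cells that also contain TIR1. The sun-1 promoter supplies TIR1 to the germline and early embryo. Any inherited TIR1 is unlikely to sustain depletion after hatching, and somatic leakage would have to be substantial and widespread to do so. PAR-3 is therefore left essentially intact in the tissues that feed the larva and extend its body. The length measured at 48 hours comes from an animal that has kept its somatic PAR-3 throughout, so a nearly normal value is expected whether that protein is essential or dispensable.

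The degron construct might also be inherently inefficient, leaving enough protein to function even where TIR1 is present. Nothing here points to that: all known isoforms are tagged, and the location of TIR1 already explains the result. Even a perfect degron would leave the somatic protein behind. The equal control lengths argue against a growth cost from auxin or the tag alone, but the remaining 20 µm could reflect ordinary variation, slight somatic leakage or an indirect germline effect.

No figure for PAR-3's contribution to larval growth should be reported from this experiment. The supportable statement is that animals were about 2.5% shorter under germline-directed depletion, with the somatic requirement untested. To obtain the intended estimate, the tagged allele should be crossed to a somatic TIR1 driver such as eft-3, loss of GFP confirmed in the epidermis and intestine, and the length gained since hatching compared with vehicle and TIR1-only controls.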